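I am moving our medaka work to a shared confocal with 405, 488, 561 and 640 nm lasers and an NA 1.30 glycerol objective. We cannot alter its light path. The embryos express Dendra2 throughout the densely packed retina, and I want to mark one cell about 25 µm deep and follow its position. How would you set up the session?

A quick 405 nm pulse would give you a red column that looks like one cell from above. Use primed conversion, which needs no hardware changes. Scan a 4–5 µm circle inside the cell at about 2 µs per pixel, with 2–4 µW blue and 1–2 mW red light on simultaneously, for up to a minute. At your aperture and depth, expect a zone roughly 4–8 µm thick. These settings are for 473 and 635 nm, so try your 488 and 640 nm lines on spare embryos and confirm a single red cell in side views.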